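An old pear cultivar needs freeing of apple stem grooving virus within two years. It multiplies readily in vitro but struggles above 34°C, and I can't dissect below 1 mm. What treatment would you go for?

I'd use ribavirin with mild heat, followed by 1 mm shoot tips. This virus reaches so close to the meristem that excision or cryotherapy alone rarely clears it, while ribavirin makes larger tips workable.

1. Multiply about 80 shoots and divide them between 15 and 25 mg/L ribavirin, filter sterilized into your usual medium. Handle it carefully, as it is a reproductive hazard.
2. Grow them for six to eight weeks at 32°C, with fresh medium halfway. Drop the nights to 28°C if they decline.
3. Cut 1 mm apical tips from new growth and recover them at 24°C without ribavirin, numbering each as a separate line.
4. Test by RT-PCR after three months off the drug, since earlier negatives may reflect suppression. Keep untreated stock as your positive control and backup.
5. Root or graft several negative lines, then retest after dormancy using spring leaves and bark.

Expect first results in about eight months, leaving time to repeat. If all lines remain positive, treat the regenerants for twelve weeks and excise again, adding cryotherapy for half the tips if a laboratory can do it. If even 32°C is too stressful, use ribavirin at 24°C for twelve weeks.

Work out rooting on spare shoots meanwhile, because old pears can be stubborn and may need micrografting.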